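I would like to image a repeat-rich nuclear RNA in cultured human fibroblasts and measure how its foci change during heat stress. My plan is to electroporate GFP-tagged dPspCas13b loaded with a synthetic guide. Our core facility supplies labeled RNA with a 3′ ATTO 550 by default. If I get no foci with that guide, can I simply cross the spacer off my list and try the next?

Missing foci can reflect dye placement even with a good spacer. In zebrafish embryos, Cy3 on this guide's 3′ direct repeat can abolish labeling, whereas 5′ spacer-end Cy3 works. My own guess is that the dye distorts the structure the protein recognizes. Your dye and cells might be more forgiving, so compare 5′-labeled, 3′-labeled and unmodified guides with one spacer at equal doses. Judge signal-to-noise in GFP and confirm foci by single-molecule FISH. Keep the spacer for now, and make the 5′ label with a native repeat your first candidate.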